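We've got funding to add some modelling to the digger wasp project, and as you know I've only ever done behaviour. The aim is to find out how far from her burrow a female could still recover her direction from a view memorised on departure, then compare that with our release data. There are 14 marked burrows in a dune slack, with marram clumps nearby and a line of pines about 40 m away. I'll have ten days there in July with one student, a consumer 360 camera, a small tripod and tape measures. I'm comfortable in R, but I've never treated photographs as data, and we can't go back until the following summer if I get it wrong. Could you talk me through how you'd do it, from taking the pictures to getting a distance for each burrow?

I'd photograph outwards from each burrow and find where matching against the burrow view stops recovering direction.

Take a reference at the burrow, then pictures along four lines at 0.25, 0.5, 1, 2, 4, 8 and 16 m, extending beyond your furthest release. Two burrows daily leaves three days spare. Keep the camera level, facing north, at one height typical of departure flights. Lock exposure and white balance, hide from view, and log every filename. Repeat the reference afterwards to measure lighting effects. Also photograph your release points and a ring of departure positions around each burrow.

Export equirectangular panoramas with direction lock off. Using imager in R, convert to greyscale, shrink to 180 by 90 and crop out the tripod. Each picture is now a matrix. Shift its columns through 360°, calculating the root mean square difference from the reference. The best shift's departure from zero is your heading error.

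Bright sky can make the match follow nearby marram silhouettes and shorten your distances, so repeat with sky pixels set to zero in every picture and report both. This may not help over pale sand, so check that your mask spares the sand and reduces the contrast between sky and terrain.

For each line, take the last distance before error exceeds 45°, then the median per burrow, checking 30° and 60° too. The pines could supply a compass bearing well beyond where she can locate home, so also measure how far the aligned image difference keeps rising with distance. That slope could guide her back, making it the better comparison for homing success.

Above all, rehearse everything in a park before July, and analyse each evening while you can still reshoot.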